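Antibody against von Willebrand factor is meant to mark where living endothelial cells secrete it. It also traps this cargo. With actin disrupted too, granules fuse together much more often, probably through stalled membrane retrieval, although either treatment alone does little. In general, a label can change a perturbation's apparent effect.

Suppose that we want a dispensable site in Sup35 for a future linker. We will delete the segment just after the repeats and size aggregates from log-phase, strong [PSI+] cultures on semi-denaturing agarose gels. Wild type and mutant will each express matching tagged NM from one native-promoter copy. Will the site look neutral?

Again a label touches the working structure, so it can interact with the change being tested.

| Role | Secretion | Yeast |
|---|---|---|
| Label | Antibody | NM fragment |
| Perturbation | Actin drug | Deletion |
| Error | Effect created | Effect hidden |

The site will probably look neutral, misleadingly. The deletion slightly enlarges aggregates, but NM can erase this, possibly by recruiting chaperones, even with single copy, native promoter and matching mutation.

Antibody can simply be withheld, whereas omitting NM takes separate strains. Compare those first, using Sup35 antibody at matched protein levels. If a tag is needed, place it between M and C in matching full-length protein, and verify that the untagged shift survives in direction and approximate size.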